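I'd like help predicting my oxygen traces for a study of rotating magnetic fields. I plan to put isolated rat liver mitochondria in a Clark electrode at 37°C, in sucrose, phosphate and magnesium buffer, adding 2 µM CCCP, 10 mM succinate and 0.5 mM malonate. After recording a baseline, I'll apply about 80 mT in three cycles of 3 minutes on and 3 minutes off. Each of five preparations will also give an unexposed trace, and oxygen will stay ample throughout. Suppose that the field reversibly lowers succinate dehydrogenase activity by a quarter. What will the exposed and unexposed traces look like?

Your mixture should make oxygen consumption a sensitive readout of succinate dehydrogenase. CCCP removes control by the proton gradient, while malonate competes strongly enough, even against 10 mM succinate, to make the enzyme the main limiting step. Most of a 25% activity loss should therefore appear in the respiration rate.

I did consider oxaloacetate, because uncoupled mitochondria without rotenone can oxidise malate to this potent inhibitor. Some gradual slowing is plausible. However, malonate already restricts malate production, and liver mitochondria readily export malate in exchange for succinate or phosphate. To hide your effect, oxaloacetate would have to suppress most respiration or rapidly compensate for each change, which seems unlikely here. Its accumulation would also occur in the unexposed trace and would not produce recovery each time the field stops. Rotenone would suppress it if the drift proved troublesome.

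The other consideration is that a rotating 80 mT field could disturb a magnetic stir bar, and Clark electrodes are sensitive to stirring. That would mainly give abrupt offsets or noise at switching, distinguishable from a slope change sustained for three minutes. A run with buffer alone will show whether you need to reposition the magnet or change the stirring.

Expect the unexposed trace to fall almost linearly, perhaps flattening gradually. The exposed trace should match it at baseline, then become shallower during each on period, at roughly 75 to 80% of the corresponding control rate, and return to about the control slope during each off period. Oxygen will keep falling throughout, with the gap between traces widening during exposure and holding roughly steady between exposures. Over the 18 minutes, the exposed sample should consume roughly 10 to 12% less oxygen. Compare each on slope with its neighbouring off slopes and the time-matched control to remove any drift.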